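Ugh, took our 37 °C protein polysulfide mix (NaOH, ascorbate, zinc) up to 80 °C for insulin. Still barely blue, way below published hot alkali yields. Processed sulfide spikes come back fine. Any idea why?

My best bet is the ascorbate, so leave it out. Alkali releases sulfide from protein without a reductant, and ascorbate can sharply lower the yield in NaOH at 80 °C. Why is uncertain, but it may be lost alkalinity: ascorbic acid consumes one equivalent of NaOH, and even sodium ascorbate consumes some through its second ionization (pKa about 11.5). Your spikes show that trapping and color development work, but they don't test release.

Run these side by side at 80 °C, with about 0.1 mg insulin per tube, 0.12 M SDS to keep it dissolved, about 40 mM zinc acetate added before heating, and matching blanks and spikes:

1. Keep your current NaOH and ascorbate as the control.
2. Omit ascorbate and use 0.2 M trisodium phosphate as the alkali. NaOH at 0.2 M also works, but less reproducibly.
3. Keep ascorbate, but supply 0.2 M NaOH plus one equivalent per sodium ascorbate, or two per ascorbic acid.

Stop separate capped tubes at 1, 2 and 4 hours, and wash the pellets before developing. If the second condition jumps, adopt it. If the third does too, alkalinity was the problem. If yields are still climbing, heat longer.

If everything stays low, check that the insulin stock really dissolved, since it dissolves poorly near neutral pH but readily in 10 mM HCl. Then reproduce the published conditions exactly, checking whether that yield was per disulfide or per sulfur.

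Keep the original 37 °C recipe for polysulfides, because the harsher version can also count ordinary disulfides.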